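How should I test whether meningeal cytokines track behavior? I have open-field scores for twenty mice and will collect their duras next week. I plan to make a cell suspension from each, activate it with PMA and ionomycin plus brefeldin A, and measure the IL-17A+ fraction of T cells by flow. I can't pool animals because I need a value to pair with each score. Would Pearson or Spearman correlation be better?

Spearman suits a monotonic relationship, but either correlation weakens when percentages come from few surviving cells. Activating dissociated dura is reported to lower viability considerably, so change that before collection.

Put each freshly peeled dura, in one piece, into your activation medium for four hours at 37°C. Afterwards, digest it with 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes, filter and stain. Support for this comes from a single laboratory, so check live T cell yield and IL-17A signal under both orders in spare mice before using your scored animals.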